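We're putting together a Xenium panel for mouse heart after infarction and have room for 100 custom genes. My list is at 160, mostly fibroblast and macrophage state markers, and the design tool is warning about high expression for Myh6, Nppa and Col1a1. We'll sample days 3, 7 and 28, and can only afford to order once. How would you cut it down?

I'd drop Myh6, Nppa and probably Col1a1, then cut redundant state markers. Very abundant transcripts cause optical crowding that reduces detection of other genes, and Nppa and Col1a1 rise sharply after infarction.

1. Remove anything already on your base panel, and check that it identifies cardiomyocytes and the other main lineages.
2. Check the remainder against infarct single-cell or single-nucleus data spanning your time points. Drop genes that are barely detected or poorly specific, judging each at its peak day.
3. Keep three or four markers per state, merging states you can't distinguish. Aim for roughly 35 fibroblast genes, 35 macrophage, 15 for border zone and missing lineages, and 15 for your hypotheses.
4. Protect each phase, for example Ccr2, Arg1 and Spp1 for day 3, Cthrc1, Postn and Trem2 for day 7, and Comp and Chad for day 28. Keep Timd4 and Lyve1 for resident macrophages.
5. Classify the reference cells using only the base panel and your 100, and swap genes back where states merge.

Before ordering, rerun the design tool with an infarct reference, since healthy heart will understate Postn, Spp1 and border zone substitutes such as Ankrd1. If Nppa or Col1a1 is essential, keep it with fewer probe sets. Have ten ranked reserves ready in case some genes fail design.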